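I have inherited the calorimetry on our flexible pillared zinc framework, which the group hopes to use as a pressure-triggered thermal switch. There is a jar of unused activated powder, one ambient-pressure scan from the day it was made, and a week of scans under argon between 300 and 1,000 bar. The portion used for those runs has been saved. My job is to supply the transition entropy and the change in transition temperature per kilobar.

The natural first move is to put every peak on one plot and divide every heat by the weighed mass. That assumes the solid stayed the same all week. But argon may enter these pores, and a penetrating gas can alter a framework within hours, far below its published collapse threshold. The transition can end up tens of kelvin away, with much of the mass inactive, partly as a dense polymorph. The evidence is limited to ZIF-4 in nitrogen, so I need to test our combination.

My priority is to treat the saved portion as an unknown and rescan it at ambient pressure, over a range wide enough to catch a faint, displaced peak. Around that check, I will do the following.

1. I will run calorimetry and diffraction across the transition on unused powder, noting how much never transforms. I will check particle size too, because coarse crystals may not switch.

2. I will ask whether the switch needs the empty framework's properties. If so, I need new runs in a non-penetrating fluid.

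3. For argon, I will expose fresh portions for increasing times, from hours to a day or more, until their ambient scans stop changing.

4. I will quantify the recovered phases by diffraction above and below the transition. With fractions of total mass, f = 1 − w(dense) − w(untransformed), and ΔS(active) = ΔS(total)/f. I will report both entropies, since the total predicts the calorimeter signal. Any inactive material I cannot quantify makes the corrected value a lower bound.

5. I will present the post-exposure ambient result beside the pressure series but fit only pressurized points, because gas may escape on venting.

6. I will compare that slope with Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal pressure sweeps. Shrinking heat with a steady slope would suggest growing inactive mass.

Before anyone reuses this powder, I will measure it again. Pumping on it is unlikely to undo a dense phase.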